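To measure how angiotensin II regulates a fat-processing enzyme, people culture pieces of rat visceral fat. Tissue collected at midday responds, while tissue collected at lights-on seems not to, despite identical culture. A signalling protein is probably in short supply at that hour.

I also read that azide slows movement inside yeast less if a sugar-free wash comes first, even with glucose restored. Why washing protects is unknown. Both responses depend on what the material went through beforehand.

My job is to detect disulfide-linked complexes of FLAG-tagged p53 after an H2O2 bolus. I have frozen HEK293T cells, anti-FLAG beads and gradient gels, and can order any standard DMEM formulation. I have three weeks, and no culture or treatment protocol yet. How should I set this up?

The unspecified growth period will set the state that the peroxide meets, just as collection time does for the hormone. The direction I have to look up: limited evidence says that high-glucose culture nearly eliminates these complexes, probably through NADPH-driven reduction. I could mistake that for unreactive p53. And whereas a quick wash alters yeast, switching to PBS for exposure won't help me.

I'll order 1 g/L glucose DMEM and use it for both culture and bolus. Week one will compare overnight and several-day adaptation with high-glucose cultures, including untreated dishes throughout. I'll sample early, and use 200 µM diamide as the benchmark that low-glucose cells should roughly match.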